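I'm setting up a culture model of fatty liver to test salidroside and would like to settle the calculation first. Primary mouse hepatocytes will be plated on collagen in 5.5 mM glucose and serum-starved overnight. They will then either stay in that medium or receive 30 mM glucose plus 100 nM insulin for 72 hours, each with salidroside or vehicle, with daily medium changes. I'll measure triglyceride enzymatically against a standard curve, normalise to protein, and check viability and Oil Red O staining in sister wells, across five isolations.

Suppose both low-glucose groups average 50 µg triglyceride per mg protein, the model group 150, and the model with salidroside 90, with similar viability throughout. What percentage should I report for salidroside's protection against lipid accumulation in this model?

Protection is best expressed as the share of the induced triglyceride that salidroside prevents. Your model adds 150 − 50 = 100 µg/mg without the drug and 90 − 50 = 40 µg/mg with it. The unchanged low-glucose value and similar viability argue against general lipid depletion or toxicity.

The extra glucose also adds about 25 mOsm, roughly 8% of the medium's osmolarity, so you might wonder about osmotic stress. Hepatocytes equilibrate glucose rapidly through GLUT2, leaving little sustained gradient, and glucose plus insulin drives lipogenesis directly. Both model groups also receive the same osmotic load, so it does not alter your comparison.

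The calculation is therefore (150 − 90)/(150 − 50) × 100. Work it out within each isolation, then give the mean and confidence interval across the five. Total triglyceride falls by 40%, but that figure includes the normal baseline store. Report that salidroside prevented 60% of the triglyceride accumulation induced by high glucose plus insulin.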